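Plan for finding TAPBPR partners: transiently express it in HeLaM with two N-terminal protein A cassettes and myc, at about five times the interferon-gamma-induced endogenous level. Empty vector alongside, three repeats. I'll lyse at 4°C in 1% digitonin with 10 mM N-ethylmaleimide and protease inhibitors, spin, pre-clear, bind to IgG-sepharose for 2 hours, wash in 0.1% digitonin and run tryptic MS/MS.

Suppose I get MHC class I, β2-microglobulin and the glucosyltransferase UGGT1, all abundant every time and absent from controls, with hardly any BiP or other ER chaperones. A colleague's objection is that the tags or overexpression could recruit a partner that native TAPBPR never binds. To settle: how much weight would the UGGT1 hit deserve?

Your bait could first pick up a false partner while folding in the ER. UGGT1 recognizes incompletely folded glycoproteins, so your colleague's concern is reasonable. But enough misfolded bait to recover abundant UGGT1 should also bring down substantial BiP or other chaperones. Their near absence, together with MHC class I and β2-microglobulin binding, argues for largely folded TAPBPR. Fivefold overexpression could increase occupancy, but is unlikely to create such a selective association.

At lysis, cold digitonin preserves complexes, while dilution discourages new ones and N-ethylmaleimide blocks artificial disulfide formation. At capture, the empty vector excludes binding to the resin. It doesn't test the tags themselves, but protein A and myc are unlikely UGGT1 ligands. Digestion then erases who touched whom, so UGGT1 could be attached through MHC class I, which would still place it in a TAPBPR complex.

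I'd give the hit substantial weight as a probably real component of TAPBPR complexes, without yet claiming direct binding or native stoichiometry. To answer your colleague, immunoprecipitate endogenous TAPBPR from interferon-gamma-treated cells and blot for UGGT1, with TAPBPR-depleted cells as the control. I'd expect the association to hold.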